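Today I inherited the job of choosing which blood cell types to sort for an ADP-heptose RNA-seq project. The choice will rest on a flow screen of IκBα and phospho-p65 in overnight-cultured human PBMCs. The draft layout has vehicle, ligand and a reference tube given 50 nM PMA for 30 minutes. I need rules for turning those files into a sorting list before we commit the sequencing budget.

The usual first move would be to treat PMA-positive cells as the responsive fraction of each lineage and scale the ligand response to that, accepting a partial T cell response because there is no ionomycin. That would mislead me twice. PMA by itself should activate NF-κB in essentially every T and B cell, since protein kinase C can drive IκB kinase. Scaling to a partial response would hide a technical fault. Monocytes, meanwhile, lack a robust PMA response here, so I might discard a working population.

1. I will add a 100 ng/mL ultrapure LPS tube for each donor to validate monocytes.
2. I will also prime cells with 1,000 U/mL IFN-γ for 16 hours and test them with and without ligand. Unprimed ADP-heptose responses are mostly in B cells, whereas T cells and monocytes respond after priming.
3. I will stimulate for 30 minutes in a 37°C water bath, add ten volumes of fixative for 10 minutes at 37°C, and permeabilize in methanol-based buffer on ice for 30 minutes.
4. After blocking, I will stain IκBα, phospho-p65, CD3, CD20 and HLA-DR. HLA-DR-positive cells lacking CD3 and CD20 will approximate monocytes.
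5. I will check controls first, against each lineage's vehicle. Both lymphocyte populations must lose IκBα and gain phospho-p65 as whole peaks with PMA, and monocytes must respond to LPS. If a large group of T cells stays behind, I will check reagent, temperature and fixation, then rerun.
6. Only then will I list the lineages that respond to ligand, comparing primed samples with priming alone. I will confirm monocyte hits by cytokine secretion, because IFN-γ raises their CD69 by itself.

The donor evidence behind these expectations is thin. A pilot will show me how far each marker moves and how much overlap with vehicle to allow.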